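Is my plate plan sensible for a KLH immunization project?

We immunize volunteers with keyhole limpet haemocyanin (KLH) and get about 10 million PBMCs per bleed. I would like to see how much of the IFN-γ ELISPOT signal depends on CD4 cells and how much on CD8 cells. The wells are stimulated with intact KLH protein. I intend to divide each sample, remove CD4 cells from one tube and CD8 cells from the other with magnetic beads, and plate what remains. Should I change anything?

Your plan is the right one.

Dividing a scarce sample is wasteful when the stimulus is a set of peptides around 18 residues long. CD8 cells can respond to those while still on anti-CD8 beads, probably by presenting to each other, so a single separation provides both assays. Those peptides also call for about ten times more in CD8 wells than in CD4 wells.

You, however, are adding intact protein. It has to be taken up and processed, and you cannot count on isolated CD8 cells to do that. Both arms need the monocytes and other presenting cells that depletion leaves behind. The peptide doses do not carry over either. Proceed as follows.

1. Count the PBMCs, reserve 2 million as an unseparated reference, and divide the remainder equally between two tubes of cold PBS with 2% serum.
2. Add washed anti-CD4 beads to one tube and anti-CD8 beads to the other. Mix in the cold, using the manufacturer's amounts and timing.
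3. Put the tubes on the magnet, transfer the free cells, and repeat to remove stray beads. Discard the bound material.
4. Check by flow cytometry, if you can, that each depletion exceeds 95% and that monocytes remain.
5. Resuspend each depleted fraction in 0.8 ml of medium. At 100 µl per well, this provides up to eight wells for KLH, medium alone and a mitogen control. Plate the reference at the same starting density.
6. Use your established KLH concentration and incubation time, then develop the plate.
7. Subtract each fraction's own background and express the results per 500,000 starting PBMCs.

Expect most of the signal to disappear with CD4 depletion. Soluble protein is presented mainly on class II, so a quiet CD8 arm does not prove that specific CD8 cells are absent.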